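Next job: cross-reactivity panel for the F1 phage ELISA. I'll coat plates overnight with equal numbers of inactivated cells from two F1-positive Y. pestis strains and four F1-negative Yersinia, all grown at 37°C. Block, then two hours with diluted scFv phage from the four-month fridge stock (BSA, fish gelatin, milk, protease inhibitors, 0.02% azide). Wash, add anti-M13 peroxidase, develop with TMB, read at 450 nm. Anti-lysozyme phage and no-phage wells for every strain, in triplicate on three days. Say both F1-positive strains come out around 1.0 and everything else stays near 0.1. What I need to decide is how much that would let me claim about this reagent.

That result would let me claim that the phage detects both F1-positive Y. pestis strains at about ten times background, with no detectable cross-reaction against the four F1-negative Yersinia at this cell loading and phage dilution. It is the pattern expected of an F1-specific reagent, reproduced over three days with stock refrigerated for four months.

The controls support that reading. Low anti-lysozyme wells on the positive strains show that those cells do not simply trap M13. Low no-phage wells exclude direct conjugate binding and peroxidase activity from the cells. Growth at 37°C induces F1 where the genes are present, and all strains are compared under the same conditions.

Could the scFv have unfolded or been clipped off in the fridge? Some may have, but phage that lose their binder wash away, lowering the signal. That cannot create binding confined to the F1-positive strains, and an absorbance of 1.0 would itself show that ample active phage remains. The same stock goes on every strain, so the negatives could not be blamed on a dead reagent either. Its age does not alter the conclusion, and I would not need to repeat the panel with a fresh preparation.

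Wording for the write-up: "After four months of refrigerated storage, the scFv phage distinguished both F1-positive Y. pestis strains from all four F1-negative Yersinia tested by whole-cell ELISA, with A450 values of about 1.0 and 0.1, respectively."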